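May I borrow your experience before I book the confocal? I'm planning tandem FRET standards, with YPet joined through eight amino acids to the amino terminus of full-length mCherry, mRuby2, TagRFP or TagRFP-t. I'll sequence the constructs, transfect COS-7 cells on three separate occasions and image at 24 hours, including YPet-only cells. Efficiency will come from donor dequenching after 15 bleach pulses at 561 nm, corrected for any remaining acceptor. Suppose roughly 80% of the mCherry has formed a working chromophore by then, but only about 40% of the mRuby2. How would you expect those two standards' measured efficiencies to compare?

Let's see. Dequenching averages over all the fluorescent YPet, and a donor attached to an acceptor without a working chromophore contributes light but no rise. So you'll measure about 0.8 of the efficiency of a complete pair for mCherry, and 0.4 for mRuby2. Correcting for unbleached acceptor won't restore the share that never matured.

I do wonder about mCherry's amino terminus, which effectively adds four residues to the linker. But those are floppy residues on an already flexible tether, adding perhaps a few ångströms to a separation of roughly five or six nanometres, with little change in orientational freedom. That might cost around a tenth of its transfer, far too little to cancel a twofold maturation advantage.

If complete pairs transferred equally, say 50%, you'd read 40% and 20%. Mature mRuby2 overlaps YPet's emission somewhat better, which should narrow that gap without closing it. I'd expect the mCherry standard to read clearly higher, roughly one and a half to two times the mRuby2 value.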